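## Needles hide behind acceptable readings

Concentrated, wet-milled azelaic acid nanosuspensions can grow micron-sized needles while Z-average, polydispersity, zeta potential and redispersibility look acceptable. Batches finer than about 400 nm usually contain needles straight after milling, and warm storage extends failure to coarser ones. Dynamic light scattering (DLS) mainly reports the prevailing nanoparticles, so the smallest or steadiest candidate can already contain needles.

One possible cause is Ostwald ripening, in which fine particles dissolve and feed larger crystals. Alternatively, drug may dissolve when warm and crystallise on cooling. Small zirconia beads mill both finer and warmer than larger polystyrene beads, so size itself may not be responsible.

## Mill gently and use microscopy

Run optical microscopy alongside DLS before any stability claim or ranking.

For 10–20% w/w azelaic acid in hypromellose (HPMC) and chitosan at pH 4.5, use 0.45–0.55 mm polystyrene beads for 240 minutes instead of 0.1–0.2 mm zirconia for 60 minutes, in a continuously cooled laboratory mill at 4000 rpm. This avoids needles for ten days at room temperature, although some batches still fail at 40 °C. It gives larger, less uniform particles, sometimes around 1 µm.

Use 3.0% w/w HPMC rather than 1.5%, with 0.1–0.3% chitosan. Extra HPMC raises viscosity, and its benefit is hard to separate from size and composition. At 20% drug, it does not rescue zirconia milling. At that loading, choose 0.3% chitosan, since 0.1% can fail at 40 °C.

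## Screen for needles

Examine every concentrated crystalline drug candidate at 200× and 500×, fresh and after ten days sealed at room temperature and 40 °C. Redisperse, then view thin, undiluted films on sealed slides. Compare with unmilled suspension and day-zero images to distinguish new needles from leftover crystals.

If needles longer than 2 µm appear, reject the batch whatever DLS shows, and try gentler, cooler milling or more HPMC. If none appear, repeat microscopy during longer storage. This screen detects needles without identifying their cause.

## Where DLS is enough

The effect is established for moderately soluble azelaic acid in HPMC–chitosan. Other drugs, stabilisers and finished gels cannot be assumed safe, and passing does not establish shelf life. Size cannot clear a batch either, since coarser batches sometimes fail while finer ones pass.

DLS remains right for following size reduction during milling and for screening aggregation where nothing can crystallise. Among crystalline drug candidates, first reject batches with needles, then rank the rest by DLS drift and redispersibility.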